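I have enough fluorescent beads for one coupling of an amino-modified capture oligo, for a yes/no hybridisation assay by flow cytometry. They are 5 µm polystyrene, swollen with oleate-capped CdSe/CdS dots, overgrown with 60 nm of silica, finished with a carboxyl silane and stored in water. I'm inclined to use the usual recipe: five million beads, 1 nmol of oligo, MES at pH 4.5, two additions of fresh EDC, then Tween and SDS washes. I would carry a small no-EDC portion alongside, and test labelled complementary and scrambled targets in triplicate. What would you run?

The main worry with quantum dot beads is that the coupling mixture also acts on the dots. Acidic buffer can protonate and release oleate, EDC can react with its carboxylate, and either could dim an exposed dot. Yours, however, have a CdS shell and sit in polystyrene beneath 60 nm of silica. Even if that silica is somewhat porous, charged reagents should penetrate the glassy polymer poorly, so I think serious quenching is unlikely. The same barrier should keep oleate from competing for your oligo, and stop Tween and SDS from extracting dots during brief washes.

The silica brings its own chemistry. It can dissolve and shed silane, but mainly in alkaline or warm solutions, and pH 4.5 is mild for it. Long storage in water may have cost some carboxyl groups, which I cannot judge from here, though a yes/no assay tolerates a fair loss of capture density. Exposed silanols are neutral or negative and should hold little DNA after washing.

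EDC can also leave positively charged adducts that attract DNA regardless of sequence. Your no-EDC portion would miss that, but the scrambled target on coupled beads would reveal it. Conversely, capture oligo that has merely adsorbed would give signal in the no-EDC portion. Dot emission may spill into the reporter channel, but it contributes equally with complementary and scrambled targets, so it cannot create a difference between them.

I would run the recipe exactly as you describe, with the small no-EDC portion and both targets in triplicate. Call it a yes when the complementary signal on coupled beads stands clearly above both the scrambled and no-EDC signals. Nothing in the construction of these beads justifies spending your only batch on altered chemistry.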